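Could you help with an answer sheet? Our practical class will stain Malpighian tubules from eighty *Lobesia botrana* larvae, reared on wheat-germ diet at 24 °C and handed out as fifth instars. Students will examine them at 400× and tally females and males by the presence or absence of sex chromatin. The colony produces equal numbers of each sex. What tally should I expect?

Your tally equates having a chromosome with displaying it. A chromosome's appearance can change as cells mature, and wherever it becomes hard to see, its carriers get counted as noncarriers.

Here the carriers are females, with their W chromosome, so expect the class to find fewer than the forty or so present and perhaps to report a spurious male bias. I can't give you a number, because the proportion missed is unknown.

In *L. botrana* females, the W body is distinct in the third instar, tiny or missing in the big nuclei of the fifth, and broken up in adults. A beautifully stained blank from a late larva doesn't establish a male. Hand out third instars, with independently sexed controls of that stage. If beginners need the larger animals, have them identify testes or ovaries, and enter any negative without that confirmation as undetermined.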